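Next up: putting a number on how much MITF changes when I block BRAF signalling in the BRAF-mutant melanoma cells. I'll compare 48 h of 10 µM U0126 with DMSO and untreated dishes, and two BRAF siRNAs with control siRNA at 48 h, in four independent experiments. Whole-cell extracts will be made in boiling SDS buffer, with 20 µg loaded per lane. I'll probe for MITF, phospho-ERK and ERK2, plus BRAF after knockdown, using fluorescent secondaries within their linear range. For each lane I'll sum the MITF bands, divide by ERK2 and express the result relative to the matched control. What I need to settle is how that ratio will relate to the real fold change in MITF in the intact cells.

The ratio will track the cellular change if MITF is recovered and detected equally well across conditions and ERK2 remains a stable reference.

The first concern is that ERK phosphorylates MITF, so blocking the pathway shifts protein from the slower band into the faster one, and may alter its association with the nucleus. Measuring one band, or using a mild extract, could mistake that redistribution for a change in amount. Here the bands are summed, and boiling SDS recovers chromatin-bound protein while stopping proteases and phosphatases. A substantial bias would require an antibody whose epitope is itself affected by phosphorylation, which is unlikely with an ordinary total-MITF antibody.

The second concern is the denominator, since ERK2 belongs to the inhibited pathway. U0126 and BRAF knockdown chiefly change its phosphorylation, however, and total ERK2 is abundant and generally stable over this period. It would have to change twofold to manufacture a twofold MITF effect, whereas a rough expectation is drift of 10–20% or less. With 20 µg in every lane, a large shift would also be evident in the raw ERK2 signal.

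Finally, 48 h of inhibition will slow proliferation and may change cell size or kill some cells. Equal protein loading and normalization remove the difference in cell number. The result is MITF abundance relative to cellular protein in the harvested population, which would depart greatly from a per-cell figure only if protein content per cell changed markedly.

The normalized ratio should therefore approximate the real fold change in total MITF protein at 48 h, with no important systematic inflation or compression. U0126 should be compared with DMSO and each BRAF siRNA with control siRNA. The two approaches may give different magnitudes because their depth and timing of inhibition differ, and the phospho-ERK and BRAF blots will help interpret that.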